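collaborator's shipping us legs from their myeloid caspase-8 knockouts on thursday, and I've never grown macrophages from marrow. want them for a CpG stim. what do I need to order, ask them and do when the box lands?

Order recombinant M-CSF (enough for 100 ng/mL), DMEM, FBS, pen/strep, 70 µm strainers, 25G needles, untreated Petri dishes and CpG ODN 1826 with its control.

Ask for intact, labelled legs plus littermate controls, shipped overnight in medium on wet ice, never frozen. Ask for the full genotype, ideally flox/flox LysM-Cre, since flox/null progenitors may die early and leave undeleted cells. A Ripk3 or Mlkl null background protects cells but may mask cytokine changes.

Process on arrival. Clean the bones, dip in 70% ethanol, rinse, cut, flush and strain. Plate 5 million cells per 10 cm dish in DMEM with 10% FBS, pen/strep and 100 ng/mL M-CSF, rather than the usual 20 or L929 medium. Flox/flox knockouts can grow this way without blocking necroptosis, though success varies between labs. Freeze spares in FBS with 10% DMSO.

Feed on day 3, lift with cold PBS/EDTA on day 7, and replate overnight. Stimulate with 1 µM CpG for 6 to 24 hours, checking viability and caspase-8 loss alongside, since healthy cells may have escaped deletion.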